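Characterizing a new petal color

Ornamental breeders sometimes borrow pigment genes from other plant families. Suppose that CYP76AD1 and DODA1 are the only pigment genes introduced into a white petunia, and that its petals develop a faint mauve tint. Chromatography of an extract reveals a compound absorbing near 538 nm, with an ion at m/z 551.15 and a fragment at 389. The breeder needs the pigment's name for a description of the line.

Most analysts would search a spectral library and accept betanin. However, gomphrenin I fits the same measurements, and here the host decided where the sugar went. In Nicotiana benthamiana, limited evidence points to gomphrenin I as this gene pair's main betacyanin, probably because a native enzyme glucosylates betanidin's 6-hydroxyl instead of its 5-hydroxyl. Petunia may behave differently, so neither name can be assumed. Run standards of both under C18 conditions that separate them, and assign the petal pigment by retention time. Then co-inject each with the extract. Only the matching standard leaves a single, taller peak.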